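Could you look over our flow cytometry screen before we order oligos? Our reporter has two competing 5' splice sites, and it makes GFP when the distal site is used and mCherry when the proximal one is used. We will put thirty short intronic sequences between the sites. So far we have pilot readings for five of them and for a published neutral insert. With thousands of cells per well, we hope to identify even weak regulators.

The most valuable addition to your order is six to nine unrelated control inserts, matched in length to the candidates. Counting more cells measures your present control more precisely, but cannot show that it is inert. It may have been selected only for lacking exonic motifs, while intronic elements are five to seven bases long and number in the hundreds. Between competing sites they usually suppress the proximal one. Such a control would be too green, hiding true suppressors and making inert inserts look like enhancers.

1. Screen all controls, including the published one, with their cloning junctions. Search for exonic enhancers, exonic silencers and every member of each conserved intronic motif family.
2. If you have no intronic catalog, use mammalian alignments to count five- to seven-base words in the 400 intronic bases on either side of internal exons. Flag those conserved more often than other words of their length, by chi-squared test at Bonferroni-corrected p below 0.001.
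3. Transfect each construct three times, treating the transfection as the replicate.
4. Calibrate the colors against RT-PCR and calculate distal / (distal + proximal). Make sure that no retained insert disrupts the reading frame or adds a stop codon.
5. Compare the controls with each other. Reclassify any that both carries a motif and moves as predicted, and report this. Leave unexplained outliers on the plot, because sequences can act without a known motif.
6. Test candidates against the average of the remaining controls, using a t test at p below 0.01. Weigh weak effects against the spread among control sequences.
7. Repeat against the remaining control with the highest distal use to find your firmest hits.

Treat any pilot candidate that matched the published insert as unresolved. The evidence for the direction of bias comes mostly from duplicated motifs in one cell line, so let the panel show what happens in yours. Hits will still need testing in their native genes.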